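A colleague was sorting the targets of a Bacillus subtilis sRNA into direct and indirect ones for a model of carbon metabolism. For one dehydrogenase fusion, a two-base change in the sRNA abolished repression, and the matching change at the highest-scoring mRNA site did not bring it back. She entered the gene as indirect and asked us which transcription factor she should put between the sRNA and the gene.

Adding an intermediate is premature, and the entry should read "inconclusive." The mutated bases may pair at two necessary sites, of which she repaired only one. She should scan the entire leader and early coding region for complements to that sRNA segment, including weak and wobble-containing matches. If another appears, she should compensate each site alone and both together, then test all reporters against empty vector and both sRNAs. If the combined reporter responds to mutant sRNA and escapes wild type, the link is direct. Only if no other site exists, or joint repair fails, should she weigh an intermediate, alongside misfolding or a wrong prediction.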